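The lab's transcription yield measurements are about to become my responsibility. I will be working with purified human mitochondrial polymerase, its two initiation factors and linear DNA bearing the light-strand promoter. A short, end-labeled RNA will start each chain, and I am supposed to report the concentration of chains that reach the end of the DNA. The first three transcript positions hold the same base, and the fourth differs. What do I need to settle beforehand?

At this promoter, the human enzyme offered a single nucleotide extends the trimer matching +1 to +3 efficiently and specifically, identical bases and all. That matters because I will only see chains that start from my primer.

My instinct would have been to trim the primer to two bases so that it could not slide. Yet in those single-nucleotide reactions, the dinucleotide is the one that slips when fed the repeated nucleotide. Fed the +4 nucleotide, it turns into a dead-end trimer. Ordering a +2 to +4 primer would just buy me that same poorly used molecule. I can't assume these side products persist in a complete mix, since leaving nucleotides out might be what forces them.

For yield, I need all four nucleotides, a stop within the linear phase and a denaturing gel that keeps the unused primer. Primed full-length RNA then equals total primer concentration times full-length counts divided by whole-lane counts. I will use the +1 to +3 trimer at 10 µM, with a radioactive 5′ phosphate.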